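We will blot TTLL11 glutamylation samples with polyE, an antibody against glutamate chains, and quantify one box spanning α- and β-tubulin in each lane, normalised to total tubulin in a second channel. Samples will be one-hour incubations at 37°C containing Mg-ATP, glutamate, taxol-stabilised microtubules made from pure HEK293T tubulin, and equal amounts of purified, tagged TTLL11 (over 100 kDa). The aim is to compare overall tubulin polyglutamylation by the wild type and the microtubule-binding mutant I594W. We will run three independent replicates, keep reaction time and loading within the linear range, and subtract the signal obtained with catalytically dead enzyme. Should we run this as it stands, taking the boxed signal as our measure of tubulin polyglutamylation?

If I594W impairs tubulin polyglutamylation, I expect less polyE signal per unit of tubulin than with wild type. What else could give me that difference inside the box?

My first thought is the enzyme itself, since TTLL enzymes can glutamylate themselves and polyE recognises chains regardless of the protein carrying them. But tagged TTLL11 is over 100 kDa and tubulin runs near 50 kDa, so modified enzyme falls well outside the box. With purified enzyme and pure tubulin, there is no evident source of another substantial substrate at that size.

The tubulin might already carry some polyE signal from the cells. That would also appear with dead enzyme, so the subtraction removes it. Unequal loading is handled by the second channel, and enzyme amounts are matched. A reaction plateau or saturated blot could hide a difference, but both time and loading are within the linear range.

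Does pooling α- and β-tubulin lose anything I need? It would conceal a shift in preference between the subunits. The question concerns overall modification, though, so their sum is the relevant quantity, and splitting two close bands would add an uncertain boundary.

Next I consider what polyE sees. It needs a run of roughly three or more glutamates with a free carboxyl end, so it can't tell me whether a chain branches from a side chain or extends the tubulin C-terminus. Either is enzyme-dependent addition of polyglutamate to tubulin, and the comparison makes no claim about linkage. It will also miss very short additions, so a mutant that scattered single glutamates could read low. That would mislead me if I were counting all incorporated glutamate, but making fewer chains is itself reduced polyglutamylation.

Finally, the mutant could give less signal because it binds microtubules poorly or because the substitution also affects catalysis or stability. That matters for explaining a difference, but in each case the same amount of enzyme has produced less polyglutamylated tubulin, which is the comparison being made.

None of these possibilities undermines the stated aim. I would run it as it stands, taking the normalised boxed signal, less the dead-enzyme value, as the measure of overall tubulin polyglutamylation.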